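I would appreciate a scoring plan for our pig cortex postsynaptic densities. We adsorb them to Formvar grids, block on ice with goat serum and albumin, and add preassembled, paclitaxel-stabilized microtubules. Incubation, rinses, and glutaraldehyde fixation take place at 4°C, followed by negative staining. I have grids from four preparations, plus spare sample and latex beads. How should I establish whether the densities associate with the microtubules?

Keep your blocking as it is, and score the densities against a bead control. Cold blocking becomes a concern when a grid is later warmed to 37°C with tubulin, where the film can hold microtubules despite the block. Your grids stay cold through fixation, so they were already blocked at essentially the assay temperature. An additional warm block is unnecessary and would expose the sample to proteolysis.

1. Prepare grids with latex beads close to the densities in size, using the same blocks, microtubule concentration, and timing at 4°C. Run some spare sample alongside so that the comparison shares one batch of microtubules. The beads estimate how often an inert particle is touched by chance.
2. Include the usual sample-free grids. An unblocked one confirms that intact microtubules are present, and a blocked one should retain very few.
3. Examine those grids for particles in the tubulin preparation that could pass for densities. Set a minimum counting size from what you see, taking about 200 nm as a first guess.
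4. Image densities in the incubation buffer without microtubules to confirm that they remain intact. If that buffer contains GTP, include it, since it can damage them.
5. Define a contact before you start, code the grids, and photograph randomly chosen fields. If crowding hides individual contacts, repeat with fewer microtubules.
6. For each preparation, divide the number of qualifying densities touching a microtubule by the total number of qualifying densities. Do the same for the beads.
7. Report both fractions and their difference, treating the four preparations as your independent replicates.

If the densities consistently exceed the beads, you have support for association with stabilized microtubules under these cold conditions. Your existing grids can contribute as they are, provided the controls match how they were made.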